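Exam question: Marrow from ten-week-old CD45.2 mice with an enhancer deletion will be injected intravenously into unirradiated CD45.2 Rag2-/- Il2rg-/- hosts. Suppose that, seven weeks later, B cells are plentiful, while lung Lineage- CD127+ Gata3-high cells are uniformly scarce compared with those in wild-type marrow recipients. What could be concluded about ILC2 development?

Model answer: A small signal is being attributed to a source that has no unique label. In such cases, weak production and no production over a steady background look alike.

The B cells show engraftment, so the scarcity suggests a defect. Calling it partial, however, could overlook a complete block, because the remaining cells may be the host's. Rag2-/- Il2rg-/- lungs can harbour immature Lineage- CD127+ cells, some Gata3-high. Detection varies among laboratories, so this must be checked locally.

Untransplanted hosts from the same colony should be stained in parallel, and the gate narrowed to cells bearing ST2 and CD25, which the host cells lack. It should be essentially empty in those mice and populated in wild-type recipients. Mutant counts clearly above background would support donor-derived ILC2s. Cells with high Gata3 alone are inconclusive without a donor label or genotyping.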